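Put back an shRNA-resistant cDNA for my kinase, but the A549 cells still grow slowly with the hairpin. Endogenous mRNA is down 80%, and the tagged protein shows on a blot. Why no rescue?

My best bet is that the slow growth is an off-target effect of the hairpin. An 80% knockdown shows that it hits your kinase, but its seed can also repress many other transcripts, which your cDNA cannot correct.

The quickest test is to compare it with two independent hairpins giving similar knockdown and a C911 control, in which guide bases 9 to 11 are replaced by their complements. This keeps the seed but largely removes target cleavage. If C911 slows growth while sparing the kinase, and the other hairpins leave growth alone, retire the original. Include scrambled and untransduced cells too. If scrambled cells are also slow, reduce the MOI to about 0.3.

If independent hairpins reproduce the defect and C911 doesn't, suspect the rescue protein, since a band doesn't establish activity. The tag may interfere, or you may have the wrong isoform or a stray mutation. Sequence the insert, check which isoform A549 cells express, and see whether phosphorylation of a known substrate recovers. An untagged version with a separate fluorescent marker is the simplest replacement.

Expression could also be too high, too low or confined to a few cells. Blot with an antibody against the kinase itself, with and without the hairpin, and stain for the tag. If the tagged band drops with the hairpin, add more silent changes across the target site or use a 3' UTR hairpin. If it greatly exceeds endogenous levels, use a weaker promoter such as PGK, because excess kinase can itself slow growth.

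Finally, order matters, as cells that have already senesced won't recover. For the next attempt, establish empty vector, wild-type and kinase-dead pools first, then add control or targeting hairpin and count cells over five to seven days.

Should that remain ambiguous, use CRISPRi with two or three guides. Normal growth despite equal or deeper protein depletion would argue strongly that the hairpin misled you.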